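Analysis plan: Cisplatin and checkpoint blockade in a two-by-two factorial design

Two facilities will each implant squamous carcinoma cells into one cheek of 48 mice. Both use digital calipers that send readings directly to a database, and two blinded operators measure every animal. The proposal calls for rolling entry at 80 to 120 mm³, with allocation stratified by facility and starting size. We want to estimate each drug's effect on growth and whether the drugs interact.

**Rationale.** Conventionally, the operators' readings would be averaged to determine entry, define strata and normalize later volumes. However, calipers enclose normal cheek muscle, and a mouse inside this window may have virtually no tumor. Digital capture, blinding and averaging all leave that tissue in the measurement. Strata could therefore be misleading and fold-changes severely compressed. Imaging will supply the baselines instead.

**Measurement.** Each facility will acquire unenhanced cone-beam CT before allocation and at follow-up, using 0.2 mm voxels and five animals per scan. Software will locate teeth and bone by thresholding, straighten the head, and register it to a mirrored copy. It will subtract healthy-side tissue, filter the resulting excess-thickness map, and integrate volume with correction for warped voxel sizes. Tumors crossing the midline will be flagged as unsuitable for this calculation.

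**Quality control.** Staff will examine every overlay, estimate repeatability from repositioned rescans, and establish each instrument's detection floor on coded tumor-free cheeks.

**Allocation.** A new entry threshold will be fixed above both facilities' imaging floors, allowing for later entry than originally proposed. Animals will be randomized to the four arms within blocks of facility and imaged volume.

**Analysis.** Log final CT volume will be modeled on both drugs, their interaction, facility and log baseline CT volume. Fold-change will be reported only between scans whose baseline clearly exceeds rescan error.

**Contingency.** A facility without imaging will randomize all mice on day 10 after implantation and compare later absolute volumes, with no ratios or exclusions based on early readings. Operators will see neither assignments nor past values. This alternative rests on reasoning alone.

**Limitations.** Evidence for the imaging approach is narrow and supports repeatability without establishing absolute accuracy. We will plot between-method differences against size across all sessions and will apply no conversion factor to caliper values.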